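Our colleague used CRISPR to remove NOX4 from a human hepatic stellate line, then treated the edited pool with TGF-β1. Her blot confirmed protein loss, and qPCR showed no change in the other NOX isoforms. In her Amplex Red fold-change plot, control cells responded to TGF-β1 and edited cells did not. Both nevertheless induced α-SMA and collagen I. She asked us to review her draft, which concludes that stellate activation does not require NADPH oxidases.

The conclusion is premature, because her plot hides the baseline. NOX4 knockouts can lose the induced rise yet make more H₂O₂ at rest, sustained by NOX1. NOX1 expression can stay flat while its partner p22phox rises, so her qPCR would miss this.

She should first calculate H₂O₂ / (mg protein × hours) for both genotypes, with and without TGF-β1. Low, flat knockout output indicates depletion, whereas high, flat output suggests another source. Next, she should measure p22phox, NOXO1, NOXA1 and RAC1, confirming changes by immunoblot.

The deciding test is transient NOX1 siRNA in the knockout, since a stable double knockout may be unobtainable. Both H₂O₂ and marker induction must fall. Single and combined knockdowns in unedited cells and a second line would then show whether the redundancy extends beyond her pool.

Results differ between laboratories, and p22phox is not yet a proven cause, so she needs these checks in her own cells. For now, her draft can say only that NOX4 loss was insufficient to block activation.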